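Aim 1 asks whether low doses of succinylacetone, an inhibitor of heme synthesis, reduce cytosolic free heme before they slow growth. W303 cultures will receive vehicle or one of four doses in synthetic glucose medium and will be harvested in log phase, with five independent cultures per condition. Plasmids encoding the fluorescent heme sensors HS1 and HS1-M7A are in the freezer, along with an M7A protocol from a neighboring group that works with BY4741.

**Primary readout.** We will use HS1, after confirming that our stock carries functional HAP1. The borrowed protocol assumes that M7A starts 20-50% occupied, which is a consequence of BY4741's defective HAP1 allele. W303 holds much less free heme, usually leaving M7A below 10%, where even strong depletion could give a flat dose response. HS1 should begin around 70%.

**Calibration.** For each sensor, heme-depleted W303 will supply R_empty, and permeabilized, hemin-saturated W303 will supply R_full. Each eGFP/mKATE2 ratio R will be expressed as occupancy, (R − R_empty)/(R_full − R_empty).

**Pilot.** The case for HS1 is inferred from limited baseline data, and M7A sometimes reads considerably higher. We will therefore read both in untreated cells and retain the one whose room to decline most clearly exceeds replicate scatter. Unexpectedly high occupancy will prompt a catalase assay, since peroxide mobilizes heme.

**Interpretation.** Nearly empty M7A alongside well-loaded HS1 will count as normal. We will compare occupancy and growth rate with vehicle at each dose, and assay total heme separately.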